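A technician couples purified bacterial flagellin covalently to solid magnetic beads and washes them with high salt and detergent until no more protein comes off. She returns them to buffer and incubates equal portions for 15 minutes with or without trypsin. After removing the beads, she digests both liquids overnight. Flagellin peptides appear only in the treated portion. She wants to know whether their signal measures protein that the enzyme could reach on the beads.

Write the treated signal as T = C + S₁ and the control as U = S₀, where C is material cut from the surface and each S is recovered soluble protein. Then T − U = C + (S₁ − S₀).

With live, exporting bacteria, trypsin can raise S₁ above S₀, making secreted proteins such as FlgM look surface-exposed. These beads export nothing, and their loose protein has been washed away, so both soluble terms are effectively zero.

Thus T − U = C. Subtract as usual and read the difference as trypsin-accessible flagellin.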